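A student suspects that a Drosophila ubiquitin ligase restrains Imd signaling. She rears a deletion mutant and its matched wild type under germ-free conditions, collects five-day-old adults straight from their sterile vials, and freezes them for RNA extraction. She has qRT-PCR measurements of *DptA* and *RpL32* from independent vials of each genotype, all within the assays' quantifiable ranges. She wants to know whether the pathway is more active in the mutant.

**Question 1. Most people would start by comparing normalized Diptericin expression between the genotypes. Is that appropriate?**

Yes. Diptericin can become misleading when it is already strongly induced, as it is six hours after a large injection of *Providencia rettgeri*. It may then miss the loss of an inhibitor that *Attacin D* would expose, possibly because it has reached a ceiling. Such infections also activate Toll, whose input to shared targets can obscure a repressor of Relish-only transcription. These flies, however, went directly from sterile vials to the freezer. Wild-type Diptericin is far from full induction and has ample room to increase, so she should use the measurements she has.

**Question 2. How should she calculate the difference?**

She first averages the technical replicates for each sample and calculates ΔCt = Ct(*DptA*) − Ct(*RpL32*). She then subtracts the mean wild-type ΔCt from each value to get ΔΔCt. Relative expression is 2^(−ΔΔCt), provided that the reference is stable and both assays amplify with nearly perfect efficiency. For example, a ΔΔCt of −3 would mean eightfold higher expression. She should compare the genotypes statistically on the ΔCt scale, treating each vial as one replicate, and report the fold change with a confidence interval.

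**Question 3. What could she conclude from an increase, and how should she confirm it?**

A reproducible increase would support the idea that the ligase limits resting Imd activity. She should confirm it by restoring the gene or placing the deletion over a deficiency, because an unrelated mutation can alter one peptide gene. The conclusion would apply to the resting state that she measured. Reports on marker sensitivity differ among labs, so a genotype known to have raised basal Imd activity, reared in the same way, is a useful routine check that her assay detects an increase.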